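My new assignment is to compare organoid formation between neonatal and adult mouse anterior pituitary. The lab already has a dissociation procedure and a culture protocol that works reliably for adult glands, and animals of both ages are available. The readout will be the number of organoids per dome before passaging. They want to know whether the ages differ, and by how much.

Treating everything identically feels fair, but our medium was tuned on adults. Its many supplements restrain neonatal outgrowth, which would steer me toward finding no difference. Perhaps young cells make enough of some factors themselves, though that is unproven.

What I need most is a second, simpler medium for both ages. I'll retain the base, RSPO1, EGF, p38 inhibitor and cholera toxin at established doses. Out go FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.

Each suspension gets both media, with 10,000 cells per dome, a common timetable and a minimum of three independent suspensions per age. The simpler medium supplies my headline comparison, and a repeated-measures two-way analysis tests the interaction. I'll also express yield per starting SOX2-positive cell, since neonates have severalfold more of them.

I expect far more neonatal organoids with no detectable adult change. Support is narrow and covers only week-old pups. If my pups' age or the pattern differs, I'll omit factors singly, keep those whose removal lowers yield, and test that combination in every group.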